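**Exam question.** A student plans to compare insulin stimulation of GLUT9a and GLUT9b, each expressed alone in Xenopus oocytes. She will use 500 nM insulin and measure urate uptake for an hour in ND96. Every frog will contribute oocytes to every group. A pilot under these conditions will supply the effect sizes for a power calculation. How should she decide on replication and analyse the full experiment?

**Model answer.** Donor differences will not confound the comparison, because each frog is represented in all groups.

The power calculation, though, treats the effect size as a property of the transporter, when it also depends on how responsive the host is in the chosen medium. A medium that suppresses a response does so in every replicate, and repetition merely measures the suppressed value more precisely.

She relies on the oocyte's insulin receptor, whose effects are blunted by ND96's 2 mM K⁺, probably through weaker signalling. Her pilot would call for many frogs, and the full experiment could still label GLUT9a unresponsive, although its uptake can roughly triple.

She should first run the pilot with insulin treatment and uptake both in K⁺-free medium, substituting NaCl for KCl, with ND96 in parallel. Each buffer requires untreated and water-injected groups. For each frog, she should calculate background-subtracted basal uptake B and stimulated uptake S, then both S/B and S − B. Removing K⁺ leaves GLUT9b with the higher baseline, so GLUT9a can lead in ratio while the increments are similar. She should choose the number of frogs from the between-frog variation in both measures, and report rankings separately by buffer.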